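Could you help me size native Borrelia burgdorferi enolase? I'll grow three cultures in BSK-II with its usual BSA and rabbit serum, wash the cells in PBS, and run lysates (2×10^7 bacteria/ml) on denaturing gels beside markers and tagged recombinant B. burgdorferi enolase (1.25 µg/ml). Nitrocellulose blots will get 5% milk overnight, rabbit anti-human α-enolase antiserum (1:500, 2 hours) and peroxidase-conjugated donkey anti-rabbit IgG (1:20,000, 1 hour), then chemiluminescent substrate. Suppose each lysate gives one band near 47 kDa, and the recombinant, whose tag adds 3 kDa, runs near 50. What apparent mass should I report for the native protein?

The main thing to weigh is whether anything from the medium could supply that band. Your antiserum could recognise rabbit enolase, which is also about 47 kDa. However, enolase is a trace serum protein, the serum makes up only about 6% of the medium, and washing dilutes it by further orders of magnitude. It is unlikely to contribute visibly. BSA is much more abundant, but runs near 66 kDa on a reducing gel.

Rabbit IgG deserves more attention, because your secondary will bind its heavy chain directly. The medium contains roughly 0.5 mg/ml, and a 20 µl load holds only 4×10^5 bacteria, so even slight carry-over could rival the enolase signal. However, heavy chain usually forms a broadish band around 50–55 kDa, level with or above your recombinant. To mislead you, it would have to run below that recombinant while the bacterial enolase went undetected. That is possible at this light loading, but fits less well than enolase running exactly where predicted. A lysate strip incubated with secondary alone would distinguish them.

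The tag could also shift migration by slightly more or less than its nominal mass, but a discrepancy of roughly 1 kDa is within the precision of the gel. The recombinant shows that the antiserum recognises the borrelial protein, and subtracting its tag gives 47 kDa independently of anything in the culture medium.

I would report an apparent mass of about 47 kDa, read against the markers, and note that it agrees with the tagged recombinant at about 50 kDa. Describe it as the subunit mass of endogenous enolase by SDS-PAGE and immunoblotting, since a denaturing gel does not give the size of the assembled enzyme.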